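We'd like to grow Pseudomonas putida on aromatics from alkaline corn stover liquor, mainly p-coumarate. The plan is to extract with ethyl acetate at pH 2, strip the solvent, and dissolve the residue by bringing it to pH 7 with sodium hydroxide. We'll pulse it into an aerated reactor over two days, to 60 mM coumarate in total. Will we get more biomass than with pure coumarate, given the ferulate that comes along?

An extraction broad enough to bring extra food can bring other acids too, and you'll have to neutralize the lot. Each equivalent of base leaves a cation behind, so salt tracks total acidity, however little of that is edible. The penalty can exceed the bonus.

This is probably what goes wrong with poplar liquor extracted at pH 2. The oil can take about four ammonium ions per p-hydroxybenzoic acid, and Novosphingobium aromaticivorans converts it much worse than pure substrate, though organic inhibitors may contribute. A similar ratio would give you 240 mM sodium. I suspect you'll get less growth than the aromatic content promises, and might wrongly blame the stover, but neither that ratio nor that organism's tolerance can be assumed for your system.

To find out, neutralize a little residue and divide the moles of sodium added by the moles of coumarate plus ferulate. Pure acids give about 1. Then grow your strain on pure coumarate with graded sodium additions, covering the load you predict. If the ratio is high, try the poplar remedy: extract twice near pH 5.5, back-extract into plain water, concentrate, and only then neutralize. Assay both phases at each transfer, because coumarate and ferulate may partition differently. Choose the workup that brings sodium per substrate nearest 1 with acceptable recovery.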